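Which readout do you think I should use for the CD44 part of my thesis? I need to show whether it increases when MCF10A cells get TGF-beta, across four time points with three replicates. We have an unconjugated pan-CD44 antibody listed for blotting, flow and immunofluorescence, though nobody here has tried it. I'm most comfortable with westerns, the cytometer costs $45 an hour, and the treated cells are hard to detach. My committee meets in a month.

I'd use westerns. You know the method, you can lyse the cells directly on the plate, and you'll see isoforms. That matters because TGF-beta can shift CD44 from larger variants toward the standard form at about 85 kD, which pan-CD44 flow would miss.

Test the antibody this week on untreated and treated lysates, loading 5, 10 and 20 µg to find the linear range, ideally with a CD44 siRNA control. Check whether it needs nonreducing conditions, as some CD44 antibodies do. Broad bands are normal because of glycosylation. If it fails, you still have time to order a validated one.

Start three independent experiments in parallel, using 5 ng/ml TGF-beta1 for 0, 2, 4 and 6 days and refreshing it every two days. Include untreated cells at each harvest at similar confluence, since density affects the response. Scrape into RIPA with protease inhibitors, run each replicate on one 8% gel, and normalize to total protein. Quantify total CD44 and the standard form separately, and use N-cadherin or fibronectin to confirm the treatment worked.

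Flow is better if your claim concerns surface levels or a CD44-high, CD24-low population, but harsh detachment can strip the epitope, so use Accutase and a viability dye. For the committee, a few coverslips fixed alongside would add localization cheaply.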